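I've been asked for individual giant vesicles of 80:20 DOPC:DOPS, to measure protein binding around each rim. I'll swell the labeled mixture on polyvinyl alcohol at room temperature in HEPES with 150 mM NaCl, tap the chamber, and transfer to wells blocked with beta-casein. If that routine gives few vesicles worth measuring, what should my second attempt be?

Bursting on the glass would be most people's first guess, but the casein is there to prevent it.

What I notice is that the collection step relies on a particular growth habit, and growth habits can change with the medium. Things that develop shoulder to shoulder, still fixed to a surface, are apt to break away in clumps.

Pure DOPC does this. It taps off as single spheres in weak buffer, but in physiological saline it forms packed, attached domes and taps off in bunches, possibly because salt changes bilayer stiffness and spacing. With a charged lipid included, I can only suspect the same. If so, shared rims would spoil my measurements, and I might abandon a perfectly good mixture. Focusing on the film and then a few micrometers higher should show whether I have domes.

For the second attempt I'll spread just 5 µl of 1 mg/ml lipid per 22 mm circle, swell in 1 ml, and gently pipette 200 µl up and down just above the film. Sonication is out, as it risks small vesicles containing tubules. I'll tap a matching chamber for comparison, transfer both with cut tips, and choose by the counts of single, clustered and defective vesicles.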